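Dear student,

Virus-like particles stripped of their envelope protein can cling to bacteria more than intact ones do, probably by way of surface sugars. Use them as the blank when measuring how well engineered bacteria capture that protein, and you subtract too much.

Fluorescent tension sensors have a similar weakness. A version missing one anchor should feel no pull, yet can report more than the complete sensor, possibly through altered shape. Removing the interesting ingredient guarantees neither control a low reading.

Now to your plan.

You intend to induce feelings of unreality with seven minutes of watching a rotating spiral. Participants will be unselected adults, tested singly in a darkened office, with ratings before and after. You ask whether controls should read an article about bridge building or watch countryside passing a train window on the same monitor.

Each option removes the spiral, but whatever remains could still raise your baseline. The countryside resembles the stripped particle and the unanchored sensor: it may supply signal, making your induction look feeble.

Solitary nature viewing in dim light raises depersonalization/derealization in people of average or high trait dissociation. I suspect your footage would too, and a separate video arm would settle that. Choose the article, match the lighting and the seven minutes, and ask people to read until stopped. Reading appears safer, though it can deepen absorption, so score that separately and check that your readers' unreality ratings hold steady.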